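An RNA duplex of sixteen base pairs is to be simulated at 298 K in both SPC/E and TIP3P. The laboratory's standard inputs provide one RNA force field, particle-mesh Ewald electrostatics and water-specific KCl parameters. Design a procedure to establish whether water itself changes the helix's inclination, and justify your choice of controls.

Model answer. The standard inputs replace two components at once. Whenever this happens, a difference cannot be assigned to either until they are varied independently.

Here, replacing the water also replaces the ions. A direct comparison would probably exaggerate water's role, and correlating inclination with water bridges would leave the ambiguity intact.

On the limited evidence available, SPC/E's greater inclination arises mainly because its companion K⁺ makes more contacts with phosphates and the major groove. The procedure must therefore cross both waters with both ion sets, using the mismatched pairs only for diagnosis. Hold box size and ion numbers constant, and average inclination over the central twelve pairs in replicate runs. Count cations by distance to the nearest RNA atom, with shell boundaries at the minima near 3.5 and 6.3 Å, because concentration does not establish binding. Conclude that water matters only if a difference beyond replicate noise persists between waters sharing an ion set.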